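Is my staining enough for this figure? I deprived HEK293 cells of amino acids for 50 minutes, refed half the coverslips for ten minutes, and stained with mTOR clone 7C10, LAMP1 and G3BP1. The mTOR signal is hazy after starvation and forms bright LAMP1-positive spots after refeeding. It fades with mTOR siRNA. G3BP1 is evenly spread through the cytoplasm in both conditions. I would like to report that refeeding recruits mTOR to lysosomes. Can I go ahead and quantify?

A hasty verdict that your stain is incomplete would cost you an antibody and a repeat experiment that you do not need. You can quantify these images.

That worry belongs to experiments in which a stress such as arsenite produces stress granules and the aim is to map mTOR across compartments. There, 7C10 shows the lysosomal pool but can miss the granule pool, which calls for an antibody such as sc-1549-R on a parallel coverslip.

Your G3BP1 is diffuse in both conditions, so there is no sign of granules to examine. Your claim also concerns lysosomal recruitment, which is just what 7C10 reports well.

Draw masks from the LAMP1 channel, and divide the mean mTOR intensity inside them by the mean in nearby cytoplasm for each cell. Keep acquisition settings and masking rules constant, then compare starved and refed cells across independent experiments. Your siRNA control supports the specificity of the signal. If the ratio rises, report that refeeding increases lysosomal mTOR enrichment.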